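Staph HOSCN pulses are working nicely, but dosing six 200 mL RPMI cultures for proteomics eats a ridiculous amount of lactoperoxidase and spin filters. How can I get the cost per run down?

Shrink the cultures first. A 25 mL culture at OD 0.5 should give a few hundred micrograms of protein with good bead-beating, and a standard SP3 or S-Trap digest needs only 10 to 50 µg. Assuming a 200 µM dose and a 1.5 mM stock, that takes you from 160 mL of HOSCN per run to 20 mL. Keep the dosing OD and flask fill ratio the same, and confirm the pause and protein yield once.

If you don't need RPMI's host-like conditions, try LB, where staph can stall at perhaps half the dose or less. The saving is uncertain, so titrate your strain in both with one prep and check colony counts. Changing medium also changes the proteome, so only switch between datasets.

Next, use less enzyme. Try a half, a quarter and a tenth of your usual lactoperoxidase in small reactions, and choose the lowest that maintains the yield by TNB. Add peroxide in small portions and allow longer between them, since excess inactivates the enzyme.

You can also recover lactoperoxidase from the filter and use it for successive batches that day, checking each yield. Any catalase will be retained too and compete for peroxide, so move that step after enzyme recovery. The 10 kDa filters usually survive several spins if rinsed and kept wet.

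If you need the full volume for redox or other enrichment work, a reusable stirred ultrafiltration cell or lactoperoxidase immobilised on beads is worth setting up. Avoid generating HOSCN directly in the cultures, though, as that changes the pulse you already have working.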